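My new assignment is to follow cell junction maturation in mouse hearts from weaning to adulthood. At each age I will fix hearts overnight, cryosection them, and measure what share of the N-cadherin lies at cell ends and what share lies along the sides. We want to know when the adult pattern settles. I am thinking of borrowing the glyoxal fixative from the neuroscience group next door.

These shares come from pixels that rise above background, so faint side junctions drop out first when contrast falls. That could make young hearts look mature too early.

Brain fixatives often carry acetic acid. Overnight in mouse heart, including 0.8% with 3% glyoxal costs N-cadherin most of its signal-to-noise, with one antibody at any rate, although several other proteins suffer less.

I'll therefore make my own, without acid or ethanol, from 7.5 mL of 40% glyoxal and 92.5 mL of PBS. Every age group gets perfusion and one night in it at 4 °C.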